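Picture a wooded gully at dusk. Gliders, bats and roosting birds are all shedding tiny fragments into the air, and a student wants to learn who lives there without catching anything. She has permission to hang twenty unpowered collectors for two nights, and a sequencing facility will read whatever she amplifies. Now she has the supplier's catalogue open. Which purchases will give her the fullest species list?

You might vote for glue or grease. However, catching particles only helps if their DNA comes through extraction and PCR. With adhesive plate seals, expect stubborn bands of the wrong sizes, even after switching primers or kits. She should buy plain sterile cotton gauze, hang it dry, and extract it with DNeasy Blood & Tissue. That combination can roughly double what paraffin gauze detects, but with another kit the lead may largely vanish. This hasn't been widely tested, so she should try equally sized collectors side by side. Always choose surface and kit together.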